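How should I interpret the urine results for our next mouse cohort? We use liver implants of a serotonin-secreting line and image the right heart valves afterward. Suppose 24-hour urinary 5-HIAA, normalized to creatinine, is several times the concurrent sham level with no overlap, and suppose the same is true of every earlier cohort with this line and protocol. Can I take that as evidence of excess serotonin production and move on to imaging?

Yes, you can. The trouble with 5-HIAA arises when it stays near control levels and someone concludes that the model has failed. That can happen in mice with engineered serotonin-secreting liver melanomas, even while their right heart valves enlarge. Because the outcome varies between labs, anyone establishing such a model should measure urinary serotonin as well and check which marker distinguishes tumor-bearing mice from shams.

In the case you describe, 5-HIAA has already passed that check. It rises clearly, it does so against shams run at the same time, and it repeats across cohorts under the same protocol. There is no missing signal for a second marker to recover, and a model with a clear, reproducible rise should keep 5-HIAA as its readout.

Read the result in the ordinary way, as evidence of increased whole-body serotonin production and breakdown. The images will tell you whether the valves have changed. Report the individual 5-HIAA/creatinine values for both groups and go ahead with the scans.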